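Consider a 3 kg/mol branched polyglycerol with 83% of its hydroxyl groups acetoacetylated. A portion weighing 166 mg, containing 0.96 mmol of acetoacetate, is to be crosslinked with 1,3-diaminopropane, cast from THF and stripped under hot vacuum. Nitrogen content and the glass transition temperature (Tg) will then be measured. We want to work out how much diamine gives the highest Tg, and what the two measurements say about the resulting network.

Fix the feed near 1.2 amine groups per acetoacetate. Each diamine supplies two, so the amount is 0.96 × 1.2 / 2 = 0.576 mmol, or 48 µL.

To see why more is no insurance, count what stays in the film. Let b be the number of bridging diamines per acetoacetate, and u the number retained without bridging. Nitrogen per acetoacetate is then 2(b + u). A reading of one fixes only the sum, b + u = 0.5. Tg responds to the bridges, so films with equal nitrogen need not have equal Tg.

The usual argument assumes that stripping drives u to zero and leaves the rest of the network intact, which predicts a plateau. With this polymer and diamine, however, Tg peaks near stoichiometry and falls at feeds of 2.4 or more, while nitrogen stays near one. Singly attached diamine closing into a ring is one possible reason, and ester cleavage is another.

Longer diamines such as Jeffamine D230 do plateau, but roughly 50 to 70 °C below this peak. For the highest Tg, use 48 µL of diaminopropane.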